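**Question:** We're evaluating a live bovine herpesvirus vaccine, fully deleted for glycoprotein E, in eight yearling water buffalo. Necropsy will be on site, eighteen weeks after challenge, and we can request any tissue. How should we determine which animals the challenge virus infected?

**Best answer:** You're looking long after the trigger, when a short-lived effect may have left nothing obvious. Growth factor gradients around implanted beads can likewise fade within hours, possibly as the source empties, so late images understate their reach. Here, immunity could suppress virus below detection, and PCR alone would overcount protected animals.

Try the protein your vaccine lacks. With nef-deleted SIV, Nef-specific T cells or staining probably reveal controlled infections that PCR misses. That needs checking in buffalo, using vaccine-only and known infected controls. Alongside strain-specific PCR, test live draining lymph node cells against glycoprotein E peptides and stain fixed tonsil for the protein. Report animals with only reproducible traces as probable controlled infections, distinct from overt cases and from those negative on everything.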